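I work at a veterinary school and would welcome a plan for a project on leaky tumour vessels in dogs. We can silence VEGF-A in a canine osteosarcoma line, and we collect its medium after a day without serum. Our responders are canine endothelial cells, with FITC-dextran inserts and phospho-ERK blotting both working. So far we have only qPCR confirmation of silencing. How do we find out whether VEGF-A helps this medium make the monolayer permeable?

Your most important decision is how strong the medium should be. Used straight from the flask, it may produce maximal leakage even after good silencing, because the remaining VEGF-A and other permeability factors could be enough. You might then dismiss a real contributor.

First, confirm protein depletion with an ELISA that recognises canine VEGF-A, using several independent siRNAs.

Second, build a response curve with control medium at full strength, 1:5, 1:20, 1:50 and 1:100, plus a serum-free baseline. Keep diluting until the response declines, and run knockdown medium alongside if you can spare it.

Third, choose a dilution just off the top of the curve that still gives a clear signal. Do this separately for leakage and ERK, and settle both before starting independent replicates. The 1:20 starting value for glioblastoma IL-8 comes from one pairing of cells, so only your curve can tell you what suits yours. If the medium is submaximal to begin with, leave it undiluted.

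Fourth, prepare control and knockdown media at exactly the same dilution. For example, 1:20 is 50 µL plus 950 µL serum-free medium, scaled to your inserts. Warm it and exchange the starvation medium completely.

Fifth, read promptly, because junctions can open and reseal quickly. Take lysates at 5 minutes, and measure passage of 40 kDa FITC-dextran at 1 mg/mL after about an hour of treatment.

Sixth, see whether recombinant VEGF-A restores the response when topped up to the diluted control's level. Compare silencing with a neutralising antibody and a VEGFR2 inhibitor suitable for canine cells. If the inhibitor does more, consider leftover VEGF-A or another ligand for that receptor. ERK phosphorylation will probably fall only partly.

Finally, give the dilution and any full-strength findings when you write up. You will have tested a contribution at that dose, which cannot establish necessity in a dog's tumour.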